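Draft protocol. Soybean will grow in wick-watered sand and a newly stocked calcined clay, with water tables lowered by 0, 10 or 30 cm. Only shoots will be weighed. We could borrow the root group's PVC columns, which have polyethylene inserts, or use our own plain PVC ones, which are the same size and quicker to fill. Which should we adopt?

Comments. The options differ by a part that appears to be there purely for handling. Yet anything that forms the surface an organism touches is part of its environment, and removing it may change growth.

In this system, soybean without the insert has been stunted and shallow-rooted, for reasons still unknown. Your own pipes could therefore depress even the well-watered controls, against which both drought levels are judged. Borrow the lined columns, even for a shoot-only harvest.

1. Check that every pipe, border pots included, has its polyethylene sleeve.
2. Keep each sleeve open below, so that the mix contacts the mesh.
3. Grow soybean to maturity in the new clay beforehand. Good wicking doesn't exclude leaf necrosis or early death.
4. Once the clay has passed, fill the columns, saturate from above, drain for about four days, and sow.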